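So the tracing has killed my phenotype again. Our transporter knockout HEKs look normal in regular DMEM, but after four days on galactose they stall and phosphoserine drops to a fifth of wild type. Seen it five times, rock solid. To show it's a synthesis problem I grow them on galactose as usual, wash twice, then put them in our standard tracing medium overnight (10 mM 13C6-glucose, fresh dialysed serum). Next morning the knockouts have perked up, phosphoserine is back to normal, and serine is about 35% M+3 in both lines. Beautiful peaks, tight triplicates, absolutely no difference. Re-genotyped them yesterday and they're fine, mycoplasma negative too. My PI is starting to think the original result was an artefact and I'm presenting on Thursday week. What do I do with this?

Your tracing medium has very probably rescued the cells. The phenotype needs galactose, and you gave them 10 mM glucose overnight, which doesn't contradict your five earlier experiments. Keep the tracer but shorten the exposure, because minutes of glucose can label 3-phosphoglycerate well while a defect built over days persists.

Here is what I'd do before the talk:

1. Start galactose cultures now, seeding knockouts more densely to match cell numbers at harvest. On day four, spike a small volume of concentrated 13C6-glucose into the existing medium, without washing. Pilot for the lowest dose that labels 3-phosphoglycerate well.
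2. Quench triplicate wells at 10 and 30 minutes, and measure M+3 fractions in 3-phosphoglycerate, phosphoserine and serine. If 3-phosphoglycerate labels well and similarly in both lines, lower phosphoserine and serine labelling points to a block downstream. If it differs, divide by its labelled fraction as a rough correction. Favour 10 minutes if phosphoserine plateaus, and 30 if serine labels weakly.
3. Measure pool sizes in unpulsed wells. Accumulated 3-phosphoglycerate with low phosphoserine supports a pre-existing block, while low 3-phosphoglycerate points to supply upstream.
4. Meanwhile, run an unlabelled test of the rescue. Split day-four cultures of both lines between no medium change, fresh galactose with your usual serum, galactose with dialysed serum, and glucose with dialysed serum. Keep the washes the same for the three changed groups, then measure phosphoserine and cell number next morning. Recovery only with glucose confirms the explanation. If fresh galactose medium also rescues, a depleted nutrient or accumulated product is probably involved. If only dialysed serum rescues, keep your usual serum.

The pulse compares how the lines route new glucose into serine, so it won't give their flux on galactose. It could also miss a defect that glucose reverses within minutes, so check that phosphoserine is still low at every harvest.

If it has recovered, try 13C6-galactose in place of ordinary galactose, with everything else unchanged, sampling at about 2, 8 and 24 hours since it labels slowly. If that is delayed or labels too weakly, use alpha-15N-glutamine in galactose medium. Its nitrogen reaches serine through glutamate and PSAT1, so compare serine M+1 with glutamate M+1, treating it as supporting evidence because transamination is reversible.

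For Thursday week, present a reproducible galactose-dependent defect that reverses overnight in glucose medium, with reduced synthesis as the hypothesis under test. The unlabelled comparison alone should address your PI's worry.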